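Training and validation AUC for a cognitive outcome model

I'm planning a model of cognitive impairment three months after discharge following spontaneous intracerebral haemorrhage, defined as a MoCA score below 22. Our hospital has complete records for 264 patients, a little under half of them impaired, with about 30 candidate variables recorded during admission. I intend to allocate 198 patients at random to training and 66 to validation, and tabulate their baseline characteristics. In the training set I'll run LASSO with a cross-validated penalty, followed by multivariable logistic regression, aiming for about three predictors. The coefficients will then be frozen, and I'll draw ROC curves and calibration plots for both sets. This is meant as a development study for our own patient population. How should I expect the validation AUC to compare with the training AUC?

Consider what a patient passes through: admission measurements, discharge, three months of recovery and then the MoCA. Cognition may still be changing, and fatigue or aphasia may push a borderline score below 22. These influences limit the achievable AUC, but the predictors precede the outcome and allocation is random, so they affect both sets alike. The only systematic difference is that a training patient helps choose the model that later scores them.

That creates optimism. The training set will contain roughly 90 to 95 impaired patients, ample for three coefficients, although choosing those three from 30 candidates captures some noise, and refitting by ordinary logistic regression removes the LASSO shrinkage. A large collapse would require the selected predictors to be mostly spurious. This is unlikely when age, education and haemorrhage severity typically carry real information about cognition. Optimism of roughly 0.02 to 0.05 is more plausible.

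The single split could also be lucky or unlucky. With about 31 impaired and 35 unimpaired validation patients, an AUC near 0.80 has a standard error of roughly 0.055, giving a 95% interval of about 0.11 either side. That is enough to hide or reverse the expected gap, but it favours neither direction and is unlikely to make a useful model look worthless. Bootstrapping the entire selection and fitting procedure in all 264 patients would provide a steadier supporting estimate.

The validation AUC should therefore be broadly similar to the training AUC and most likely a little lower, for example 0.78 against 0.81. It could come out higher by chance, roughly one time in three, which would indicate neither an error nor a better model. The plan is reasonable for a local development study, provided that the validation AUC is reported with its confidence interval and a small gap in either direction is not overinterpreted.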